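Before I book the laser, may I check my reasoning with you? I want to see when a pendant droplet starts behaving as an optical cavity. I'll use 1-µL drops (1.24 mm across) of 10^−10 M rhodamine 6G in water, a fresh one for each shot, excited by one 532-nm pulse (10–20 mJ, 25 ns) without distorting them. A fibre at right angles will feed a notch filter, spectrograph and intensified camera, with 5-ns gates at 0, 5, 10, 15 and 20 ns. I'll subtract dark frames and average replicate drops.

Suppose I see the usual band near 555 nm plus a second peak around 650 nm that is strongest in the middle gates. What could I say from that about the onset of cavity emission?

The position of that second peak matters. Water's O–H stretch has a Raman shift of about 3,400 cm⁻¹, which with 532-nm excitation falls almost exactly at 650 nm. Raman scattering is weak, but your water is 55 M and outnumbers the dye roughly 5 × 10¹¹ to one, enough to make the two signals comparable. Your pulse will probably also saturate the rhodamine, favouring Raman further. Dark frames contain no laser-induced light, so subtraction leaves this band intact, and the notch filter passes it.

The gates are also unequal comparisons, because each samples a different part of the 25-ns pulse. Spontaneous Raman follows the instantaneous pump intensity, so it should peak in the middle gates without any cavity. Dividing by the 555-nm band would not cancel this, since saturated or bleaching dye does not track the pump linearly. A droplet can support cavity-enhanced stimulated Raman scattering, but this wavelength and timing alone would not distinguish that from ordinary scattering.

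You could therefore say nothing yet about cavity onset. The likeliest reading is rhodamine fluorescence plus water Raman following the laser pulse. Include dye-free drops, where the 650-nm peak should persist, and the same solution in a cuvette at comparable irradiance. Record the pump profile through the same gates and vary the pulse energy widely. A droplet-specific threshold, with spectral narrowing and a delay relative to the pump, would support cavity feedback, although at 650 nm it would most likely be stimulated Raman emission from water.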